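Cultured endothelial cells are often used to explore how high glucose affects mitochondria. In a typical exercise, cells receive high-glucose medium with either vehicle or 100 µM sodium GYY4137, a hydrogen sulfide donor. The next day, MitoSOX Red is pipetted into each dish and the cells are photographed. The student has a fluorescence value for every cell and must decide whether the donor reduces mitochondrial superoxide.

These values arise when working probe enters mitochondria and is oxidized to fluorescent products. Brightness therefore depends on probe supply as well as superoxide. Here the probe must first pass through medium containing GYY4137, which can quench MitoSOX on the agar plates used for nematodes. If that also happens in medium, treated cells will look protected even when their superoxide is unchanged. Neither unstained cells nor an oxidant-only control would expose the error.

Evidence for the interference is sparse, and its extent in culture medium needs checking. Set up four cell-free mixtures containing vehicle, donor, probe with vehicle, and probe with donor. Match the experiment's medium, mixing order and timing, and compare color and fluorescence. Because the unoxidized probe emits little light, also run the mixtures in buffer with xanthine and xanthine oxidase. The fraction of signal retained is (probe with donor − donor alone) / (probe with vehicle − vehicle alone). If it falls below one by more than replicate scatter, measurements made in shared medium are unreliable.

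The central precaution is to finish treatment before staining begins. The following sequence needs a pilot in each cell type.

1. Treat the cells with donor or vehicle in the absence of probe.
2. Rinse every dish three times with warm, donor-free buffer.
3. Load all dishes in darkness from one donor-free MitoSOX solution. Keep loading as short as a clear vehicle signal allows, since treatment effects may wane.
4. Rinse away excess probe, photograph at constant settings, and quantify unprocessed images.

Include cells given donor only moments before rinsing. They should match vehicle cells if washing is adequate, though donor accumulated inside cells remains a possible source of interference. Assess membrane potential in parallel, as its loss reduces loading. Readings close to background suggest failed staining, and any decrease needs support from an independent redox measurement.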